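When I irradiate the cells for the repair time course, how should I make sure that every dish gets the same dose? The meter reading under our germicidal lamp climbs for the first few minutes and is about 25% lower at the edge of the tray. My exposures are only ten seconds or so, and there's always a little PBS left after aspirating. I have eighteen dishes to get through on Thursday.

Irradiate one dish at a time on a marked central spot, with the lamp fully warm.

1. Allow 15 minutes for warming, leave it on, and time exposures with a cardboard shutter. Cover your skin and eyes.

2. Raise the lamp until exposures take about 30 seconds, so timing errors matter less and the field is more even.

3. Measure at cell height, rechecking every six dishes. Seconds equal dose in J/m² divided by W/m² (100 µW/cm² is 1 W/m²).

4. Rinse, tilt and aspirate each dish just before exposure, then remove the lid. A thin PBS film is fine, as it barely absorbs UVC.

5. Add warm medium immediately and start that dish's clock.

Stagger dishes two or three minutes apart, mixing conditions, and check beforehand that the harvests won't collide.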